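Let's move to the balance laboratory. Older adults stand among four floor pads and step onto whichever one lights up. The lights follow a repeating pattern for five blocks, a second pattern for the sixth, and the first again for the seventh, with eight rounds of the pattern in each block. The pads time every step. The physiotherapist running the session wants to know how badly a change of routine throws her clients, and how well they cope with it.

You might compare block six with its neighbours. But imagine one client who is badly thrown and soon adjusts, and another who is mildly slowed throughout. They could get identical scores. Expectations can start shifting within two or three rounds, so pooling eight hides the first jolt. And switching back takes readjustment, so block seven can make your baseline too slow.

Instead, plot the median correct step time round by round. Decide beforehand on an early window two rounds long, skipping any unpredictable opening steps.

Now give her three numbers. Initial cost is early block six minus the end of block five, or minus early block five if rests or warming up affect stepping. Adaptation is early minus late block six, using equal windows, less that same difference in block five. Recovery is the speeding up within block seven, kept as its own score.

The timing comes from a little evidence on young adults' eye movements, and older feet may differ. Check your plot, and if block six is level, use all of it.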